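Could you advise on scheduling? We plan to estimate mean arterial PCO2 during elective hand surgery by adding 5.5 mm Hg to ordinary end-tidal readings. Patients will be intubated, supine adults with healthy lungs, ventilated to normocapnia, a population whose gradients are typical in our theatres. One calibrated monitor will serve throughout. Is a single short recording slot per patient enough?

Differences between monitors needn't trouble you, since you have only one. I did stop at the constant correction, because a shortfall that depends on mixing time can vary widely between uneven systems. In acute respiratory distress syndrome, the gap is large and variable, and doesn't behave as fixed dead space. A 10-second inspiratory hold and 4-second expiration remove it on average, probably partly through better mixing, leaving readings 1–2 mm Hg high with an SD near 3.

For that to beat your correction, however, the ordinary gap must be atypical or more scattered. Yours is routine anaesthesia with typical gradients, where the hold improves only the bias that you already correct. Book one slot per patient during steady ventilation, record the ordinary end-tidal value, add 5.5, and report the group mean with its confidence interval.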